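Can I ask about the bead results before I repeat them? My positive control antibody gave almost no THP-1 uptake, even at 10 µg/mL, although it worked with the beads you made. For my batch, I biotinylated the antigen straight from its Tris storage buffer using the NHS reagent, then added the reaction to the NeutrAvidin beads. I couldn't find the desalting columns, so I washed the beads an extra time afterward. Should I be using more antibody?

No, more antibody is unlikely to help, because your beads probably have very little antigen on them. Tris contains a primary amine that competes with the protein for the NHS reagent. Without desalting, the free biotin and biotinylated Tris then occupy the NeutrAvidin sites, blocking even the antigen that did get labeled. That binding is effectively irreversible, so extra washes can't rescue it and you'll need fresh beads.

Start with new antigen and exchange it into PBS, pH 7.2 to 8, ideally at around 1 mg/mL. Dissolve the NHS-biotin just before use, letting the vial reach room temperature before opening because moisture destroys it. Use a 5- to 20-fold molar excess for 30 to 60 minutes at room temperature, staying toward the low end if the epitope contains lysines. Then desalt again to remove free biotin. If the columns don't turn up, dialyze with three buffer changes or do four or five rounds in a centrifugal concentrator with a cutoff well below the antigen's size. Measure the recovered protein, couple at the usual ratio for two hours at 37°C or overnight at 4°C, and wash twice in PBS with 0.1% BSA.

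Before using any cells, stain the new beads, your failed batch and uncoated beads with the positive control antibody and a fluorescent secondary in a different channel from the beads. Include some of the working batch if any is left. I'd expect the failed batch to look like uncoated beads and the new one to shift clearly.

If the new beads don't stain, check labeling with a streptavidin blot and antibody recognition by ELISA. No biotin calls for fresh reagent, while lost recognition calls for less biotin or a site-specifically biotinylated antigen. If they stain well but uptake stays low, compare them with the working beads on the same THP-1 cells, using a fresh antibody aliquot. If both fail, thaw new cells.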